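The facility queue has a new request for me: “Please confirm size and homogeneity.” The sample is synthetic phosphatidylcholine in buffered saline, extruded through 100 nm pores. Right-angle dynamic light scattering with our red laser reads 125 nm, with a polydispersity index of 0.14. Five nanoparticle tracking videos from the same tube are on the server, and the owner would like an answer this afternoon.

What I need from the videos is the iterative maximum-likelihood size distribution, still weighted by number. Its fractions pᵢ at diameters dᵢ give me the mean, m = Σpᵢdᵢ, to set against 125 nm, and the relative variance, Σpᵢ(dᵢ − m)²/m², to set against 0.14.

I won't recast it as thin-shell scattering intensity. That would scarcely help the means agree, and would typically leave only about three-fifths of the polydispersity index, enough here to suggest homogeneity by dipping below 0.1. My verdict will use the untouched relative variance alongside 0.14.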